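Dear student,

It is easy to throw away a good marrow culture as a failure. One kind of mouse progenitor yields dendritic cells, a type of immune cell, within a week, while another peaks in the third, probably because it has more stages to complete. Whoever picks the harvest day decides which looks capable. That brings me to your project.

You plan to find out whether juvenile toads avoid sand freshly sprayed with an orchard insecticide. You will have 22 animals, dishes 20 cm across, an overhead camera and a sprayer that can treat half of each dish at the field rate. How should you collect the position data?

You too must choose when to stop, without knowing how fast your subjects respond. Any response slower than your deadline will be entered as missing. Your harvest is the end of the recording, and your late progenitors are toads that sit still at first or take time to choose a resting place. Stop early, and you may report indifference to something they shun.

Marrow cannot tell us the timescale, but in toads one hour can give roughly 50% occupancy despite clear avoidance over 24. Such a null is inconclusive, whatever its confidence interval. So film a full day, under infrared at night. Unlike a harvest, your measurement should cover the whole period, though a position every quarter of an hour is plenty. Leave out a 2.5 cm central strip, and compare the animals' percentages with 50% by a Wilcoxon signed-rank test.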